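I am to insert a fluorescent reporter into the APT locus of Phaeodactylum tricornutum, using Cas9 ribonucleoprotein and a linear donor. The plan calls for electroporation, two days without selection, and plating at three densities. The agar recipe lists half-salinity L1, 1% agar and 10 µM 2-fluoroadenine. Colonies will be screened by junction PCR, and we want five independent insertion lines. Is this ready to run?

Every line I want must first grow from a single, newly edited cell on a drug plate. A recipe can look complete on biochemical grounds, and kill the parent cleanly, while still recovering such cells badly. Only their actual yield shows whether it is good.

This recipe has no adenine, so I should expect fewer APT-deficient colonies than I could have. Insertions will be only a subset of those, and I might end up short of five and blame the donor.

One change is needed before I start: 5 µg/ml adenine goes in alongside the 10 µM 2-fluoroadenine. It seems wrong to supply something that inhibits wild-type cells and whose salvage enzyme I am destroying. Nevertheless, it raises knockout recovery substantially and the drug still selects, though nobody knows why it helps. I will include a guide-free control, which should stay blank, and wait two weeks or more. Then I will restreak, genotype both alleles and run the junction PCR, since resistance alone doesn't demonstrate insertion.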